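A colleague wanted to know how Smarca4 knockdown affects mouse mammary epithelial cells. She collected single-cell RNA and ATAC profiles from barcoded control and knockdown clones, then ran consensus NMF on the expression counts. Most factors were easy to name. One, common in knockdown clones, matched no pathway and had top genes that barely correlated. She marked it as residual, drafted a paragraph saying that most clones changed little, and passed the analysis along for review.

Data like these can arise when weakened chromatin control lets each cell derepress a different subset of genes. NMF gathers those genes into one factor, although the cells using it hardly resemble each other. Dropping it could erase the main response, so the draft should wait for these checks.

1. Factorize both arms together, with usage summing to one per cell. Check that the factor rises with knockdown and that another captures baseline identity.

2. Take each factor's top 20 genes and top 5% of cells with nonzero usage. Draw up to 100 cells 200 times, recording median pairwise cell-cell and gene-gene Pearson correlations. Compare with a coherent program such as interferon.

3. Repeat the gene correlations in equally sampled usage bins. A variability axis remains incoherent even in the highest bin.

4. For clones with at least 20 cells, measure dispersion as median distance to the clone centroid in 30 principal components. Find its Spearman correlation with median usage.

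5. Build the null, which matters most because NMF finds factors even in noise. Permute each gene independently across cells, using 1,500 variable genes plus the factor's top 50. Refit 30 shuffles at the same rank, recomputing each null factor's similarity and correlation with observed dispersion. Test for lower similarity and higher dispersion correlation with P = (1 + null values at least as extreme)/(1 + null factors).

6. Correlate every factor's clone-level usage with median ATAC entropy across cells at well-detected regulatory peaks, looking for a positive association specific to this factor.

7. Repeat after depth matching and within knockdown clones, since shuffling cannot exclude depth artifacts. Judge replicates by these properties, because their genes may differ.

If the checks agree, she should report a signature-poor axis of transcriptional variability, with no shared state. A factor tracking quality is technical, and anything else stays unresolved. The precedent is limited to one regulator in pancreatic cancer lines, so her own null must carry the argument.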